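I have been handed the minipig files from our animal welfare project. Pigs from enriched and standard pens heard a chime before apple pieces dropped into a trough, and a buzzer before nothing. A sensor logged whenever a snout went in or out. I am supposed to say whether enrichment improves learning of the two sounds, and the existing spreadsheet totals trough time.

Animals trained alike can reveal learning by lingering, revisiting or hurrying over, and can switch as training proceeds. Those totals could therefore hide my best learners.

I need time, visits and sound duration minus latency for every trial, with zeros for no response. Taking one pig at a time, I'll z-score across both sounds and all days, fit principal components, and keep the first, pointing toward approach. I'll report chime–buzzer differences by housing for that score and all three originals. Support comes only from rodents, so I'll check each pig's scores against its raw plots.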